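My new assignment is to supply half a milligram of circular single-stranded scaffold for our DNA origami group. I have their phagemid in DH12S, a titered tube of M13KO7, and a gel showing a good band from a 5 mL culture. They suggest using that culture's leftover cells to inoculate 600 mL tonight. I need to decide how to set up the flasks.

I should grow three fresh 200 mL cultures and infect each near OD600 0.6, using roughly 3 × 10¹¹ pfu apiece. Kanamycin follows after two hours, and the volumes stay fixed until harvest. Scaffold output should scale with how many cells meet the helper initially, so earlier infection would cost me and surplus phage would buy nothing. The leftovers could regrow beautifully yet deliver no scaffold. Labs disagree about this effect, and our backbone may behave differently, so I will first compare particle DNA from small diluted and undiluted cultures on agarose.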